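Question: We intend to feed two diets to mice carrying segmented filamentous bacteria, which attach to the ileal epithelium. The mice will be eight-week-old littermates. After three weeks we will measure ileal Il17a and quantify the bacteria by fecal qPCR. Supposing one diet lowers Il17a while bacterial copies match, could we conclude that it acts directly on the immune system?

Best answer: You would be using bacteria that have come away to count those still attached. Wherever release can vary separately from population size, equal output may conceal unequal populations. If your diet thinned the attached bacteria without much changing their passage into feces, you would credit it with immune suppression when the tissue merely had less stimulation.

For your organism this is a suspicion, but the gut protist Tritrichomonas gives grounds for it. During co-infection with Entamoeba muris, its fecal copies can remain unchanged as cecal burden falls, possibly because feces underrepresent protists in mucus. Cecal burden tracks ileal tuft cell transcripts, so it should be measured before invoking altered metabolism or suppression. Ileal qPCR is unreliable for that protist, and cecal succinate can stay high despite a weaker response.

The best sampling site is particular to each organism. For yours, run qPCR on rinsed terminal ileum, and plot each mouse's Il17a against attached and fecal copies separately. A dietary gap at comparable attached burdens would suggest another mechanism. Until then, report lower Il17a despite similar shedding.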